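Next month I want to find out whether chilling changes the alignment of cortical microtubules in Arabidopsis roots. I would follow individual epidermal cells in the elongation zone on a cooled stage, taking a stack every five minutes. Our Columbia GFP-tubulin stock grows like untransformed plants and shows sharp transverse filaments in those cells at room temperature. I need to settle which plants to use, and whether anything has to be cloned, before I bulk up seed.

A tagged tubulin can label one tissue well and another badly, so the evidence I need is an image of the cells I will measure. The case to remember is wild-type GFP-TUB4 on its own promoter, which gives filaments in shoots and only cytosolic signal in roots. If I were facing that, I would make the T166A version under the TUB4 promoter.

But our stock already shows sharp filaments in the root elongation zone. It plainly gets into the arrays I care about, and I am not extrapolating from leaves. Rebuilding it would cost months to solve a problem I don't have.

What the job needs is ordinary controls. I will record each cell before cooling, so that it has its own baseline. I will also image uncooled roots on the same schedule to account for bleaching and time on the slide, and refocus as the stage temperature settles. Angles will be measured against the root axis and summarised per seedling.

There is nothing to clone. I will bulk up the stock we have and reserve the cooled stage.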